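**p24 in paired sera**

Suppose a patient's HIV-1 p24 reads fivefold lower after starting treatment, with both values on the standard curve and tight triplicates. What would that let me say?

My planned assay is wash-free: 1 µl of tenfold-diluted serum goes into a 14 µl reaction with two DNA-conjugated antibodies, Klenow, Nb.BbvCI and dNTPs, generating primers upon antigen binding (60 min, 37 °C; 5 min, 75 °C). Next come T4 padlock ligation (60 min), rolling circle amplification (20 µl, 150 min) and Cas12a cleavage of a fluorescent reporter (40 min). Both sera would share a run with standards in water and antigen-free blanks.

Serum could affect the enzymes differently from standards in water, but it is diluted 140-fold in the first reaction, to about 0.7%. Any remaining effect should be similar in two sera from one patient and is unlikely to create a fivefold difference. Both readings also fall on the same curve, which accounts for nonlinear amplification. Since nothing dissociates immune complexes before binding, you are measuring p24 that is not masked by the patient's antibodies, a distinction that matters mainly if the samples span seroconversion.

You can say that detectable serum p24 fell roughly fivefold after treatment began, consistent with a response to therapy.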